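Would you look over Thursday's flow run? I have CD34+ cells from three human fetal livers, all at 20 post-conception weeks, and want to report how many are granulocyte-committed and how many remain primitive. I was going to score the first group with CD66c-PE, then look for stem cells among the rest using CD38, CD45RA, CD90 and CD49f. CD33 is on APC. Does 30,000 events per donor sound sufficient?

Reverse your gating order before choosing an event count. In these livers, expect CD66c to resemble CD33 and cover a sizable part of the CD34+ population, so "the rest" may be the minority. Calling every positive cell committed risks overstating granulocyte development and missing stem cells.

On a small test aliquot from each liver, identify CD34+CD38−CD45RA−CD90+CD49f+ cells first. Compare their PE and APC signals with fetal fluorescence-minus-one tubes, and exclude on neither unless hardly any would be lost. Then scale acquisition to your scarcest gate. Label the result "CD66c-positive" until functional tests establish its fate.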